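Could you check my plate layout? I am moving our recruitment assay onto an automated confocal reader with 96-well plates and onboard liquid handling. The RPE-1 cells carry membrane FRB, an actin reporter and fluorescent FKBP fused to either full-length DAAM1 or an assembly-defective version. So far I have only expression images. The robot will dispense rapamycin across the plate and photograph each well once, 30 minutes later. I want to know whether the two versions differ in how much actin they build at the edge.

Both versions could score negative with that program, because DAAM1 held on actin barely reaches the membrane with rapamycin alone. Add a release stage and switch to time courses.

First, pilot each version alongside free FKBP in another color. If only free FKBP relocates, program the robot to take a baseline and dispense 1 µM rapamycin plus 500 nM latrunculin A. Treat both versions identically.

Revisit wells every minute. When the fusion lines the membrane and small actin nodes appear, usually after 15–20 minutes, make three exchanges within about three minutes into warm medium with 1 µM rapamycin and no latrunculin. Restart acquisition straight away and continue for tens of minutes. Filaments begin returning within about three minutes, so process only a few wells at a time.

Include wells given the pulse and exchanges without rapamycin. Export mean fusion and actin intensities for the outer 1 µm and cytoplasm, along with their ratios, and compare versions at similar recruitment. These timings have little testing behind them, so verify them on your reader.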